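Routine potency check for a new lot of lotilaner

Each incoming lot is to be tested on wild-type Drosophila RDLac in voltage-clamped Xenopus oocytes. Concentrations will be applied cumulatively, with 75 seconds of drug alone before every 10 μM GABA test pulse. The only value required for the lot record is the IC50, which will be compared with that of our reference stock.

1. Give the full 75-second preincubation at every concentration, because the IC50 describes potency under this exact schedule. Lotilaner enlarges a first peak when 100 nM arrives together with 1 μM GABA on unexposed receptors. This preincubated, cumulative protocol at 10 μM GABA gives ordinary inhibition, so no separate onset recordings are needed.
2. Before dosing, obtain stable responses to GABA alone, since all later peaks are divided by this reference.
3. Work upward through concentrations bracketing 25 nM, keeping the solvent constant. Cover both plateaus so that the midpoint is well defined.
4. Fit each cell's normalized peaks to response = 1 / [1 + (concentration/IC50)^h], where h is the Hill slope. Include the first test pulse, which is a valid point like the others.
5. Run the reference stock on the same batch of oocytes, so that batch differences are not blamed on the lot.

Expect a value near 25 nM. If lot and reference agree within normal assay scatter, record the IC50 with its conditions and accept the lot.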